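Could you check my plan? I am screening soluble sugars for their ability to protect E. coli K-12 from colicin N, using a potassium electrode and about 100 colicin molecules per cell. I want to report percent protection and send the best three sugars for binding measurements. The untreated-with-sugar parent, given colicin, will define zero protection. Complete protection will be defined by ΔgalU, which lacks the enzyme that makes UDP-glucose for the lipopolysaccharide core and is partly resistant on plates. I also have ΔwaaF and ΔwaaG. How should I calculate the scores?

Define complete protection with ΔwaaF, after confirming that its colicin trace matches its untreated trace at your dose. Deleting a transferase blocks sugar attachment, whereas deleting a precursor supplier can leave enough receptor to work. Expect ΔgalU to release potassium almost like the parent, which would shrink your scale and wildly inflate the scores. Plates can overstate or understate a mutant's efflux response, so validate controls on the electrode. Using drift-corrected initial slopes from at least three independent runs, calculate protection as 100 × (parent − parent with sugar)/(parent − ΔwaaF).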